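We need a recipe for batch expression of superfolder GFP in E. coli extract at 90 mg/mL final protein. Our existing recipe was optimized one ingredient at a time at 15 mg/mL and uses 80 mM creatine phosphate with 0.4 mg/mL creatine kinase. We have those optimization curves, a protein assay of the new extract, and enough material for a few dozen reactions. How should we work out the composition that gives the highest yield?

Write yield as Y(E, N), where E is final extract protein and N is the nucleoside triphosphate (NTP) level. Let N = 1 mean 1 mM each of ATP and GTP plus 0.67 mM each of CTP and UTP.

1. The existing curves sample only Y(15, N). Reusing their optimum assumes that Y = f(E) × g(N), so that the peak in N never moves.
2. That assumption fails, because the peak moves upward with E. An NTP level that inhibits dilute extract can suit concentrated extract, while the standard level can forfeit most of the yield.
3. We must therefore measure Y at N = 1, 2 and 3 for both E = 15 and E = 90, beginning near 14 mM added magnesium. If yield is still climbing, we continue toward N = 6.
4. Each unit of N contributes 2(1) + 2(0.67) ≈ 3.3 mM of magnesium-binding nucleotide, so we retune magnesium at the best N, counting extract carryover.

Doubling or tripling N should recover much of the loss. The shift is empirical and its mechanism unsettled, so we cannot simply scale N in proportion to E. We confirm the chosen level on separate days.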